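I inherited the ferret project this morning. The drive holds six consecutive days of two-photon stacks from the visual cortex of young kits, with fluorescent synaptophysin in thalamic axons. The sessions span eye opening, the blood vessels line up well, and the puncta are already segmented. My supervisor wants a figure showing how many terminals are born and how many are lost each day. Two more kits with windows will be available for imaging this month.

A quick overlay of consecutive days would give me too many births and too many losses. Young presynaptic puncta can shift within minutes, and I would count each displaced survivor in both columns. Splits and fusions would add further false events. Could I keep just the big ones? No, because those travel as well. If travel slows as the kits mature, I might even credit eye opening with a fall in turnover that never happened.

What I can get from this drive is net density. I will count identical volumes with identical settings, reject sessions where bone intrudes or mean punctum intensity shifts, and plot each field's 100 × (D₂ − D₁)/D₁, with D as puncta per volume. Fields stay grouped by kit.

To follow individuals, I need the new kits imaged every 30 seconds for up to half an hour at each age. I will score the fraction moving per five minutes by size class, plus splits and fusions. I am borrowing from sparse mouse evidence, so those movies will also show how much ferret puncta really travel.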